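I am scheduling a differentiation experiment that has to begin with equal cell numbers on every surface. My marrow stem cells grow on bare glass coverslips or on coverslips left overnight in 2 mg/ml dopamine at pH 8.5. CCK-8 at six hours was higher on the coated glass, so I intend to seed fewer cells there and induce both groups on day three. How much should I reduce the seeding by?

Count the cells on each surface at day three in a pilot before changing your seeding. Your six-hour reading mostly reflects attachment. On glass that already supports growth, contact with polydopamine can slow division enough to turn that lead into a deficit over 24–72 hours. Seeding fewer cells would then widen the mismatch.

Seed both surfaces equally and sparsely. At 6, 24, 48 and 72 hours, measure CCK-8 and estimate cell number from DNA, using cell-free coverslips as blanks. Divide corrected signal by cell number. Similar values per cell, with rising but lower counts on the coating, point to slower accumulation, and EdU labeling can confirm reduced division.

As a first estimate, set coated seeding to control seeding × (day-three control count / day-three coated count). Verify that this gives matching numbers at induction, because density can itself affect growth. You may well need more cells on the coating. Since laboratories disagree about this effect, trust your own counts for both its direction and its size, and count again when differentiation ends.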